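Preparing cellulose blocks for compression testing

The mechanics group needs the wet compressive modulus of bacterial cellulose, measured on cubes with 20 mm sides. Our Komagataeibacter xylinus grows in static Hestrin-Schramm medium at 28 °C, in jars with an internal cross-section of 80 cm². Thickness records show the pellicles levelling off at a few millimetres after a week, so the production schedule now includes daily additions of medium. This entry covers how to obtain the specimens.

1. Fix woven stainless steel mesh rigidly and level in the jar, and add inoculated medium until the meniscus meets it. Even small feeds can submerge an unanchored pellicle, producing loose sheets. Compressing those would partly measure gaps closing and layers slipping.

2. Make sure the aperture is near 1 mm, because cellulose must grow into the openings. Mesh near 0.2 mm gives no attachment, while 2 mm retains more material at harvest.

3. Once the pellicle has formed in the mesh, add 8 mL from above daily (0.1 mL per cm², or 1 mm). Leave the mesh in place so that the base stays anchored.

4. Record thickness daily. Allow about a month and adequate headspace, since growth is slightly under 1 mm a day. If liquid gaps appear, check attachment, then reduce the feed if pooling persists. Aperture and feed are approximate, so try neighbouring values if necessary.

5. Peel, wash and cut vertically. Accept bonded laminations, but reject blocks whose layers slide.

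6. Test the cubes wet. Report loading direction and growth method, since this material is layered and dries less dense than ordinary static cellulose.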